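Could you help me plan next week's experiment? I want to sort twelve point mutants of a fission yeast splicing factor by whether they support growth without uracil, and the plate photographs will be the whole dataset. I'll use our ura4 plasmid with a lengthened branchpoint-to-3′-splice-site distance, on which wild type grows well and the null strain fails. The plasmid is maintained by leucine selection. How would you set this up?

Use the plasmid you have. Weak reporters can cause trouble when they are carried over to blots or RT–PCR gels, where even wild type may show little product. You are scoring only growth, and yours already separates the controls.

Grow the transformants under leucine selection with uracil, wash them and match their densities. Spot fivefold dilutions on plasmid-selective plates with and without uracil, including wild type and the null on each. After three days at 30°C, photograph the plates and sort the twelve alleles by their growth relative to those controls.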